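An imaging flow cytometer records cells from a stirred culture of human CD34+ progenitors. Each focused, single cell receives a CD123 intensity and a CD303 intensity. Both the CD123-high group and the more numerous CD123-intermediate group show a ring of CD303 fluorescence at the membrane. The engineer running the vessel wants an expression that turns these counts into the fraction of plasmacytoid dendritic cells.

Bound antibody glows whatever holds it, so signal = background + specific binding + nonspecific binding. Omitting the antibody measures only background. On intermediate cells, the third term, probably CD64-mediated, can dominate despite ordinary Fc blocking.

Human IgG plus a commercial Fc blocker, applied before staining, should nearly erase that term while preserving the second. Evidence is limited, so verify this against an unblocked aliquot.

If only the H high cells stay positive among N live cells, the fraction is H/N. Including the I intermediate cells inflates it by (H + I)/H.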